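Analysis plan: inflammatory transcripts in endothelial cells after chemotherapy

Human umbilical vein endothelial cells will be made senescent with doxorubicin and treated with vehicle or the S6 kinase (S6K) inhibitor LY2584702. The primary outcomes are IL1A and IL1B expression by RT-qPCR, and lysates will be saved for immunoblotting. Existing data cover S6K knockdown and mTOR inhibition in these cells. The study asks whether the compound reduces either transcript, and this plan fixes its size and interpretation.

Expected effect. We will plan for a 20% reduction and allow for no detectable change. This choice matters most, because replication scales roughly with the inverse square of the effect in cycles. Our existing data would probably overstate that effect. In RAS-senescent fibroblasts, LY2584702 blocks S6 phosphorylation but reduces IL1A and IL1B only slightly, whereas depleting either kinase reduces cytokines and largely preserves phospho-S6. The evidence is limited to one compound in one model, so 20% is a judgment that we will review after an endothelial pilot.

Scale. A fractional reduction r corresponds to δ = −log2(1 − r) cycles, giving δ = 0.32.

Pilot. Each independent induction will be divided between vehicle and compound. For each gene, we will estimate s, the standard deviation of the drug-minus-vehicle ΔCt differences.

Sample size. We will use 9.5(s/δ)² + 3 pairs, rounded up and based on the larger s, for 80% power at two-sided α = 0.025 per gene. If s were 0.3, we would need 12 pairs, whereas assuming a halving would suggest only four. If the number is unaffordable, our stated aim will become excluding a large reduction.

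Treatments. Starting doses will be 2 µM LY2584702 and 25 nM Torin1, refreshed every two days. Torin1 and combined S6K1/2 knockdown will serve as positive controls.

Quality checks. LY2584702 must lower phospho-S6 Ser240/244, spare phospho-4EBP1 and preserve growth arrest. Passing these checks will not raise the effect we expect on cytokines.

Analysis. We will apply paired t-tests and convert each mean difference d, with its 97.5% confidence limits, to a fractional reduction using 1 − 2^(−d).

Interpretation. If the checks pass and the positive controls lower the transcripts, we will accept a weak drug response as credible. We will not conclude from it that S6K is dispensable.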